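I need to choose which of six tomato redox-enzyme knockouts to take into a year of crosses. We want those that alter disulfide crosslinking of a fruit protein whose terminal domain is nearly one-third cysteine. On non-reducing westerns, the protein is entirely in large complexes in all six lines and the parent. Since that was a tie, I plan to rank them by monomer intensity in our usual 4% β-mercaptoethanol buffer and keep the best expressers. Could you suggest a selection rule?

That ranking could discard the lines you want. For a protein with so much cysteine, 4% may reduce only partly, so faint monomer could mean tighter crosslinking. The tie is also uninformative, because lightly and heavily bonded subunits both remain in complexes without reductant.

Base your choice on how readily the complexes come apart. Extract each line without reductant, blocking thiols with 100 mM N-ethylmaleimide. Expose aliquots to an exploratory series of 0, 1, 4, 10 and 30% β-mercaptoethanol at equal protein concentration, temperature and duration. Include the parent at each dose on every gel, and transfer everything, including the wells.

Score each lane as oligomer divided by the sum of monomer, dimer and oligomer. Find a dose where the parent has clear monomer and oligomer, and rank the knockouts by their difference from it there. Cross those whose difference keeps its direction at other informative doses and recurs in independent plants, remembering that this score reflects crosslinking indirectly. Judge expression separately, using the strongest dose only if the complexes have collapsed.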